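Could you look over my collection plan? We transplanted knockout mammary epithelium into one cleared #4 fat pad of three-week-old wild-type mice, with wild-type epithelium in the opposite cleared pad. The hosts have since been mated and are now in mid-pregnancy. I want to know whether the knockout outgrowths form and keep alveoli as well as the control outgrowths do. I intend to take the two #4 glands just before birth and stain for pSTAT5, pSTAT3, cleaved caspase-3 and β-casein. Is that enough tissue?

Yes, those two glands are enough. Sampling only #4 becomes risky when you are explaining poor pup growth, because pups draw on all five pairs, and the thoracic #3 glands can involute while #4 shows normal markers. Your knockout cells exist only in the pad where you placed them, and your question concerns that outgrowth. The thoracic glands contain only host tissue.

Go ahead and collect both grafts on the same day of pregnancy in every host. Keep your timing before birth, since the outgrowths have no connection to the teat and milk stasis will make them involute after delivery, whatever their genotype.

Photograph each pad, confirm that the outgrowth arises from the graft site, and record any failed takes. Fix both sides identically and stain them in the same run. With the labels hidden, score alveolar abundance, nuclei per area and your four markers. Then calculate knockout minus control within each host and analyze those paired differences, with the host as the replicate.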